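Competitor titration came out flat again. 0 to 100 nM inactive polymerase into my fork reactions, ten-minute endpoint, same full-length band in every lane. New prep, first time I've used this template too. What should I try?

Try a short time course with the competitor added first. My best bet is that the ten-minute endpoint hides the effect, because even a strongly slowed reaction can reach full length by then.

Use 0 and 100 nM inactive polymerase with matched storage buffer, and compare adding it before the active enzyme with adding it at the start of synthesis. Quench into EDTA at about 15 and 30 seconds and 1, 2 and 10 minutes. Include a competitor-only lane and one with no polymerase, and repeat the competitor-first test on a primed template you trust. That separates the main possibilities:

1. If inhibition shows only at early times, the endpoint was saturated. Repeat the titration where the uninhibited reaction has made about a quarter of its final product.

2. If it fails to inhibit even on the familiar template, the prep may bind poorly or be too dilute. Spin it, recheck the concentration and test binding by gel shift, beside an old prep if you have one. Aim for at least tenfold excess over both active polymerase and primer ends.

3. If the competitor alone makes product, it has residual activity or carries active polymerase. At 100 nM, even 0.1% contamination can matter over ten minutes. Repurify on fresh resin and verify the construct.

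4. If the band appears without polymerase, you may be seeing labelled template or incompletely denatured substrate. Run the DNA alone on a fully denaturing gel. With a new fork, also omit helicase, since poorly annealed molecules can allow simple primer extension.

5. If it inhibits when added first but not after assembly, the polymerase probably stays bound for the whole template. A helicase can retain even a polymerase that leaves DNA quickly on its own. That flat titration would be a real result, and you'd need a longer template to see replacement. If products then stop near the normal length of a single run, the competitor is probably entering only after the resident enzyme leaves.

Should the prep remain suspect, use excess unlabelled primer-template as the trap, checking that it blocks labelled product when premixed. Quantify full-length product as a fraction of each lane on an unsaturated exposure, since twofold changes are easy to miss by eye.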